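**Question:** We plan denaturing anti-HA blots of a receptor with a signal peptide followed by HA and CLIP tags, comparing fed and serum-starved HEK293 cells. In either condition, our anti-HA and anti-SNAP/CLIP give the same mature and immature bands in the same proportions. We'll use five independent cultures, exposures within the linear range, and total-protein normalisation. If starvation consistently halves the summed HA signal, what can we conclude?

**Best answer:** Many readers would ask about saturation, but your linear exposures dispose of that.

You are also deriving a total for differently processed molecules from one epitope. That misleads when some forms respond less than others, because conversion then resembles loss. With a similarly tagged M3 receptor, anti-HA can miss the main, mature N-glycosylated band for reasons still unknown. There, one has to assign the bands with tunicamycin and sum them using anti-SNAP/CLIP.

Such blindness would make the two antibodies disagree, however, and yours give matching patterns in both conditions. That is precisely the agreement that qualifies an anti-HA reagent for a given construct.

Go ahead as planned. Add the two background-subtracted HA bands, normalise, and report the starved-to-fed ratio with its confidence interval. A consistent halving would mean that starved cells contain about half as much tagged receptor per unit of protein.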